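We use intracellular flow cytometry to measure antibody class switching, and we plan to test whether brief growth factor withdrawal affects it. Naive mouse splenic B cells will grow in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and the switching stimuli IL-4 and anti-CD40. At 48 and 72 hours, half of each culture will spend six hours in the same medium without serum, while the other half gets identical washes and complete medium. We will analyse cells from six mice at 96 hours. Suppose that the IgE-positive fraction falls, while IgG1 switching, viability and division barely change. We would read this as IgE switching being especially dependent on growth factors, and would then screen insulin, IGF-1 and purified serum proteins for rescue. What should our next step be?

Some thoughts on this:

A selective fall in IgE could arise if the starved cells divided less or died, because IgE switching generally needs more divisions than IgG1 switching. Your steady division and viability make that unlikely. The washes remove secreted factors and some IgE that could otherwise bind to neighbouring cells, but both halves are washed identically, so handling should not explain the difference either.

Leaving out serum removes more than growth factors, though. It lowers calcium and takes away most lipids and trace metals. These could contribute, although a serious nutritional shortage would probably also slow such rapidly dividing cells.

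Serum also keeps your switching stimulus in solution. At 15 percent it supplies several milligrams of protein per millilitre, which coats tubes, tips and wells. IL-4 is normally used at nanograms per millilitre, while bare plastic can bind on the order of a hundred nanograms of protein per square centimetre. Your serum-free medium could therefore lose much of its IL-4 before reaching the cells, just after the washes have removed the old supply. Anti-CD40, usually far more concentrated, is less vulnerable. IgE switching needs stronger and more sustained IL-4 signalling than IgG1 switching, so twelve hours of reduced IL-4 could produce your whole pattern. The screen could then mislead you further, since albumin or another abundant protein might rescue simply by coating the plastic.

An albumin rescue would be ambiguous for another reason, since albumin carries small hydrophobic molecules. Could one of those be the missing signal? Your cells keep dividing while one switching outcome changes, which would fit the loss of a hormone. Serum supplies several steroids, and your screen includes none deliberately.

That is as far as the stated facts lead. Only experimental evidence, so far limited, suggests that the relevant activity is glucocorticoid, and that it favours IgE although you might expect suppression. Short serum-free periods tend to cost IgE while leaving IgG1 nearly intact, and supplying the steroid prevents the loss.

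I would postpone the screen and add 100 ng/mL corticosterone during each six-hour withdrawal, comparing IgE and IgG1 with solvent-only withdrawal and continuous serum from the same mice. Measure IL-4 after each period to cover adsorption. I expect IgE to recover without any added protein, though your own cultures must confirm that before you attribute the effect to glucocorticoids.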